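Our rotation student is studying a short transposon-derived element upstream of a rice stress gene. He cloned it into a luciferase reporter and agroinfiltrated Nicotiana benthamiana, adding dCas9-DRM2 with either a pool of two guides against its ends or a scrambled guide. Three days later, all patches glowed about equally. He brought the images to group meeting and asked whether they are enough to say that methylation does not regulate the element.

Add a targeted demethylase, dCas9 fused to the human TET1 catalytic domain, before concluding anything. The leaf may have methylated the incoming element already. DRM2 would then have little to do, and the steady glow might itself depend on methylation. He should rebuild the experiment as follows.

1. Make sure a minimal promoter lies between the element and luciferase. Prepare a minimal-promoter-only reporter and one with a known methylation-independent element. Neither should respond.

2. Split the guide pool and add a central guide. Editing seems to act locally, so guides at the ends can miss the relevant cytosines.

3. Combine every guide, including the scrambled one, with active TET1, dead TET1 and unfused dCas9. Retain DRM2 and add its dead version, since this element might escape host methylation.

4. Compare patches within leaves and calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test log R against zero across plants. R below one indicates that methylation supports activity, and R above one indicates repression. The directions reverse for DRM2. A similar change with dead TET1 or unfused dCas9 points to binding.

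5. Bisulfite sequence the reporter from scrambled and targeting patches. A high baseline favors the TET1 test and a low baseline favors DRM2. Interpret a null only if methylation moved.

6. If the leaf appears saturated, integrate the element upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae, which lacks native methylation. Express dCas9-MQ1(Q147L), compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse any effect. Yeast lacks plant regulators, so a negative there cannot settle the question for rice.

The evidence for host methylation is thin and indirect, and no typical effect size is known. Weak DRM2 activity could also explain his images, which the sequencing will help him distinguish.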